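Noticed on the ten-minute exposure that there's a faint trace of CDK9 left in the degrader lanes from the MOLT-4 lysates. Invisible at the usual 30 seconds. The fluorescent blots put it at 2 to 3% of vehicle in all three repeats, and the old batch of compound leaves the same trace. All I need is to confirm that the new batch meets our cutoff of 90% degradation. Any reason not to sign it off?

No, sign it off. With 2 to 3% remaining, you have 97 to 98% degradation in all three repeats, comfortably past your cutoff and consistent with the old batch. A faint band on an exposure twenty times longer than usual is expected, since degraders rarely remove every last molecule while the cell keeps making more.

Record the fluorescent quantification with the lot number, dose and treatment time, and the batch is ready to use.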